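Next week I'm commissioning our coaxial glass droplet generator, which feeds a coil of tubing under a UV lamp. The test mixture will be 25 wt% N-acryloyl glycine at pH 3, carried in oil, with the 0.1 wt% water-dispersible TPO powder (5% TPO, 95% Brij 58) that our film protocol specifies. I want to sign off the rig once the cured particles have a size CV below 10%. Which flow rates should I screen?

Change the test mixture first, or you could reject a perfectly good rig. At 0.1 wt%, that powder gives a size CV above 50%, however well it cures films. Most likely its surfactant lowers the interfacial tension and moves dripping toward jetting, although the nanoparticles or stray-light curing at the nozzle could be to blame. Less powder helps whichever it is.

1. Prepare the feed with 0.001 wt% powder. For 10 g, combine 2.5 g of monomer with 0.10 g of a 0.1 wt% powder stock, and make up the rest with water at pH 3.
2. Set the aqueous flow to 60 µL/h and screen the oil between 2400 and 3600 µL/h. Expect a CV around 5%. At 4800 µL/h it rises to roughly 15%, which would fail your criterion.
3. Size the illuminated coil for about 20 minutes, which gives over 90% conversion.
4. Measure the diameters and look for debris, a visual sign of incomplete gelation.

If the cure falls short, increase the exposure before the initiator. Base your sign-off on the 0.001 wt% feed.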